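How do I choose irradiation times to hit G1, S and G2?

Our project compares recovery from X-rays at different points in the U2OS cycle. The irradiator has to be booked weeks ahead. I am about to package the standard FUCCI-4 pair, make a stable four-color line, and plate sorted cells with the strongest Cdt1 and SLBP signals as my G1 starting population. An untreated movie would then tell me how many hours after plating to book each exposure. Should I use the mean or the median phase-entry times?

Use the times when the largest fraction of cells occupies each phase. Before measuring those, fix two things that could spoil the whole schedule.

First, leave H1-Maroon1 out of the virus. U2OS cells stably expressing it can proliferate poorly, which could shift your bookings and look like poor recovery from radiation. Support for this is narrow, but the other three reporters already resolve the stages you need. Verify the EcoRI sites in the SLBP plasmid, cut out the fusion, close the purified backbone and sequence across the join. Since every remaining color oscillates, add a separate antibiotic marker to each vector and select for both.

Second, your proposed starting gate enriches quiescent and senescent cells. They would linger through every booking, and you might blame their failure to divide on X-rays. Take Geminin-low cells with modest Cdt1 and moderate SLBP from an asynchronous culture, at least 48 hours after splitting.

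Confirm that the line keeps pace with unmodified U2OS. Then film the sorted cells, plot phase fractions against time, and book each peak.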